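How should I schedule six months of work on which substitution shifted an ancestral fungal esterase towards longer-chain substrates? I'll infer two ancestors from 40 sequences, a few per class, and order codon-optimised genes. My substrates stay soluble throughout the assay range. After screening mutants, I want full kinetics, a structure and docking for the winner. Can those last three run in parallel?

Best answer: The usual worry is that long-chain substrates precipitate, but yours stay dissolved.

Your three follow-ups, though, all examine one aspect of the claim, and tests like that overlook the same things. Clearing, death stains and colony counts all miss yeast cells that merely change shape near a toxin, since each scores only harm.

Yours each score function and take the date on trust. With a few sequences per class, later convergent gains can be reconstructed as one old substitution. You could spend six months convincingly crediting the wrong residue.

Run them together, but only after checking timing, because reproducing the shift doesn't put a substitution on that branch. Before ordering genes, gather all usable homologs, including transcriptomes, early-branching members of each class and close outgroups. Rebuild the tree and ancestors, relist the substitutions and count their origins. Screen the revised list, starting within about 10 Å of the ligand, and book the follow-ups once both placement and effect hold.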